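Anyone testing an antibiotic on colonised catheter pieces under a mouse's skin would assume that surviving bacteria had withstood it. Yet intact tubes become plugged with tissue and immune cells, which probably keep the drug out. An antibiotic that seems useless there can work when the tubes are split lengthwise.

A support can thus maintain a target perfectly well while sheltering it from treatment, so that its susceptibility is underrated.

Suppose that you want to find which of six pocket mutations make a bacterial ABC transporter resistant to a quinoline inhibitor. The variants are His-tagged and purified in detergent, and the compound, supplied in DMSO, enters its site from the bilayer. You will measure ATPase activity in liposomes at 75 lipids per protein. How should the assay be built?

The transporter corresponds to the bacteria, and the lipid around it to the plugged tube. In an unfavourable lipid, even sensitive variants would keep working, and could be scored as resistant.

A quinoline of this kind can take roughly a 300-fold excess in DMPC/DMPA, where tenfold serves in native-like POPE/POPG. Poor entry into the bilayer is a plausible but unproven reason, and the size may differ for other pairings. Unlike a tube, this covering can't be cut open, so change its composition.

1. Reconstitute wild type in DMPC/DMPA (9:1) and in POPE/POPG (4:1), at the same lipid ratio.
2. Titrate both from equimolar to at least 300-fold, preincubating for one hour at room temperature. Normalise each to its own solvent control.
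3. Choose the mixture that preserves basal activity and responds at a low dose. At 300-fold, the inhibitor could be 80 mol% of the membrane and may disrupt it.
4. Titrate all six variants in that mixture, with wild type alongside.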